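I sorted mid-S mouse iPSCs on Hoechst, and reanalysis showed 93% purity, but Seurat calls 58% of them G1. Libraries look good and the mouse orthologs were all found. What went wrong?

Most likely the labels are wrong and your sort is fine. CellCycleScoring compares phase genes with control genes of roughly similar expression in the same dataset, then calls G1 whenever both S and G2/M scores are negative. Scores needn't centre on zero, so most S-phase mouse ES cells can be labelled G1 by default, and your iPSCs probably behave similarly. The markers come from human tumours, so species or cell-type mismatch is the suspected cause, which finding orthologs wouldn't fix.

To check, plot S.Score against G2M.Score. I'd expect one cloud shifted below zero on both axes, with the supposed G1 cells still expressing Pcna, Rrm2 and Mcm genes. If they form a separate cluster, compare UMI counts and look for differentiation markers or, if you use them, feeders. Also confirm that you scored normalised RNA with all genes present, rather than an integrated assay.

For this dataset, keep those cells and use the sort as your phase label. If you have unsorted cells of the same line prepared with the same chemistry, merge the counts, normalise and rescore together, joining layers first in Seurat v5. This may not help if the markers fit poorly.

If you need RNA-based calls next time, sort G1, mid-S and G2/M fractions, hashtag them into one run and choose markers and thresholds from those. To order cells within S, sequence DNA and RNA from the same cells and select genes tracking the fraction of the genome replicated, since such markers may transfer poorly between systems. A 20 to 30 minute pulse of 10 µM EdU before sorting a spare sample would independently confirm active replication.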